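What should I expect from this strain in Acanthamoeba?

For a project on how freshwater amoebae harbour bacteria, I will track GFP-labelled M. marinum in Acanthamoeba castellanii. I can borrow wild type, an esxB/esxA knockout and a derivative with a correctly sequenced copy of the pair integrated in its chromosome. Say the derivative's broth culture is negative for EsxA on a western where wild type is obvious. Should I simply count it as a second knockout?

What stands out is that your derivative has intact genes, and the only evidence against it is a blot of broth cultures. In Dictyostelium, an integrated esxB/esxA copy can bring growth back to around wild type with EsxA still undetectable on such blots. Perhaps little protein is needed, or perhaps more is made inside the host, but neither explanation is established.

Acanthamoeba is a different host, so find out what happens there. Infect it with all three strains on the same plate and check that initial loads are alike. Wash away uningested bacteria and keep them from multiplying, since they contribute GFP signal as well. Compare fold increases in fluorescence across independent experiments, first making sure that the knockout really lags behind wild type in your amoebae. Write up the western as an expression result only.

So don't count it as a second knockout. Borrow it as a candidate complement, and use it for Acanthamoeba growth if it repeatedly rises above the knockout to near the wild-type level.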